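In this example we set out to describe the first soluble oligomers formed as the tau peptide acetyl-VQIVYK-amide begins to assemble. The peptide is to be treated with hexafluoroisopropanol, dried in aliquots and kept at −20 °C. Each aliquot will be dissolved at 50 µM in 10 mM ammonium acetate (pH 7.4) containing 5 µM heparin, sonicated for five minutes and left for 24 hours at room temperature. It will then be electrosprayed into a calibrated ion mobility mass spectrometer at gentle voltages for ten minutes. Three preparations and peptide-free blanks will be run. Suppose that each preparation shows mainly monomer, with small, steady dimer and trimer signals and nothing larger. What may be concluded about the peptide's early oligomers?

My first question is how far assembly has gone by the time the spectrum is taken. Capped VQIVYK is a strongly amyloid-forming sequence, and heparin promotes its assembly by gathering the positively charged peptides and offsetting their repulsion. With heparin at low ionic strength, I would expect aggregation over roughly minutes to hours. Hexafluoroisopropanol removes old aggregates but cannot prevent new ones, and sonication may multiply seeds. For this to be an early sample, the lag would have to last about a day, which seems unlikely.

Would I see that in the spectrum? Fibrils and large, heterogeneous heparin complexes would be essentially invisible, leaving whatever free peptide remained. Mostly monomer with nothing above trimer is therefore quite compatible with extensive aggregation. The steady signals do not reassure me, since ten minutes is under 1% of the sample's age and a reaction at its plateau would be steady too. Three preparations could simply reach the same endpoint.

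I also wonder whether the dimers and trimers existed in solution. At tens of micromolar, a droplet 100 nm across holds roughly ten peptides, so drying can readily produce small cluster signals. Peptide-free blanks cannot test that.

I would conclude only that the sprayable fraction at 24 hours gives mainly monomer with some dimer and trimer ions. It is most likely the residual soluble pool of an already fibrillised sample, so it establishes neither the first oligomers nor an upper limit on their size. To catch those, I would measure freshly dissolved peptide without heparin, then add heparin and sample from the first minutes onward, without further sonication. Alongside that, I would follow thioflavin T fluorescence, check for fibrils by electron microscopy and quantify peptide remaining after centrifugation, using a dilution series to assess spray clustering.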